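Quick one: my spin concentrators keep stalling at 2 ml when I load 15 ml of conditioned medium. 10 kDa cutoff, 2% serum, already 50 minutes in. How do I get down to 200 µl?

Serum protein is probably fouling the membrane, and 200 µl may be unrealistic for this sample. Your 15 ml contains 300 µl of serum, or roughly 10 to 12 mg of protein, so you would finish at 50 to 60 mg/ml, more concentrated than neat serum.

For today's sample, gently pipette the retentate to wash the protein layer off the membrane, then spin in 10 to 15 minute rounds, mixing between them. Check that you are at the rated speed in g rather than rpm. For an Amicon Ultra-15, that is 4,000 g in a swinging bucket or 5,000 g in a fixed-angle rotor. If your protein tolerates it, spin at 20°C, since flow is considerably slower at 4°C.

If two rounds barely move it, the membrane is clogged. Recover the sample, clear it at 10,000 g for 10 minutes, and transfer it to a fresh 4 ml unit. Rinse the old membrane with a little buffer and pool that too, to recover what is left behind. Expect it to slow again around 500 µl, and stop there if your assay allows.

Next time, wash the cells twice and collect in serum-free medium for 16 to 24 hours, if they tolerate it. Spin at 300 g for 5 minutes, then 3,000 g for 10 minutes, and pass it through a 0.22 µm PES filter. That should reach 200 µl in under an hour. If the serum has to stay, split the load between two units. A 30 kDa cutoff runs faster and suits targets above about 60 to 90 kDa, though it still retains albumin.

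If this is for a western blot, stop concentrating now, because that much albumin will distort the lanes. Immunoprecipitate straight from the 2 ml instead, or use a tag resin, or wheat germ agglutinin beads for a suitable glycoprotein. Save TCA precipitation for serum-free samples, since it brings down the albumin too.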